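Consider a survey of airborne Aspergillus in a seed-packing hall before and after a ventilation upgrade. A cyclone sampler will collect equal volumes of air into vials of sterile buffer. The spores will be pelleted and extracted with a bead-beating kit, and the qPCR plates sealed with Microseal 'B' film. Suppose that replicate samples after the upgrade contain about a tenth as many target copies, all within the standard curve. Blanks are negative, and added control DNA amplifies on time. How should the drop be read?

A low fungal reading deserves suspicion when spores have been collected on adhesive PCR film, soaked off with acetone or ethanol and extracted as a dried residue. That procedure can lose the entire signal, for reasons not yet known. The remedy there is to bead-beat the film itself, which can recover about as much DNA as film-free extraction. Both observations rest on limited data, and adhesives other than Microseal 'B' need their own spike test even when they look intact after beating.

In this survey, however, the spores are collected into buffer. The film only seals the reaction plate, after extraction is over. There is no adhesive from which to release the spores, and a glue-free suspension needs only ordinary kit extraction.

The result is therefore read in the usual way. Multiply copies per reaction by the elution volume divided by the template volume, then divide by the volume of air sampled. Compare the two periods using the spread among replicates. The controls give no sign of contamination or inhibition, so keep the extraction as planned and conclude that the sampled air held about tenfold less Aspergillus DNA after the upgrade.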